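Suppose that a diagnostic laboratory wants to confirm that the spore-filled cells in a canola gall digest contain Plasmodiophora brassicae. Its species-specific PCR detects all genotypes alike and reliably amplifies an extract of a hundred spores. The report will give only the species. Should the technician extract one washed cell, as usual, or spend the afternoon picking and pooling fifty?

Too little template is the natural concern, but one cell holds at least about a thousand spores, well above what this assay needs.

The quicker option takes everything from one compartment. Material gathered that way may represent very few lineages, however plentiful it is. Indeed, isolates grown from one washed clubroot cell are usually nearly pure, probably because one genotype dominates it. This makes them useful for resistance testing once verified, but misleading as a picture of the gall's diversity.

For that narrowing to distort a result, the answer must depend on which genotypes are sampled. The chosen cell may well contain essentially one, but any genotype gives the same positive reaction here. Pooling fifty would add variety that the assay cannot see and the report does not need. The technician should extract one cell, run the PCR with its ordinary controls, and report the species if it is positive.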